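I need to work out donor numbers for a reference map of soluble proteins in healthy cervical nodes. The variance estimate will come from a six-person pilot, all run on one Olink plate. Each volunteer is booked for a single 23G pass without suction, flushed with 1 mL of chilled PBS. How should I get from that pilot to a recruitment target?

Batch variation is what people usually ask about, and a single plate disposes of it for the pilot. But my estimate will also include a step in which an unmetered trace of material is heavily diluted. Fluctuations in the amount captured at such a step get added to the true variation, and a sample size formula can't separate them. Here, inconsistent filling of the needle would inflate the apparent spread among donors. I'd recruit too many people, and might drop proteins that a better collection would detect.

The tube must therefore be settled before the arithmetic. With this technique, the second pass's first flush appears to give stronger and more uniform profiles than the supposedly cleaner first pass. Why is unresolved, and there's too little evidence for me to borrow a correction factor.

I'll rebook the pilot for two passes into the same node with fresh needles, and assay both first flushes separately, whatever their color. I'll add finger-prick controls, collected in identical needles and flushed with the same 1 mL. After comparing abundance, between-donor correlation and counts of proteins undetected in matched blood, I'll calculate recruitment from the second-pass variance, unless those comparisons contradict the choice.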